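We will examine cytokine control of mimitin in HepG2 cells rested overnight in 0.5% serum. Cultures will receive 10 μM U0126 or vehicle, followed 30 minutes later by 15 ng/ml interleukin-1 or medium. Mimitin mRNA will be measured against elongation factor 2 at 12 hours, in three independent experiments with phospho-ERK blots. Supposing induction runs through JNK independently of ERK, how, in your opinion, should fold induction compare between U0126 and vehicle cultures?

If this experiment misled you despite clean phospho-ERK blots, the cause would have to be something those blots cannot see, since they only establish that MEK was inhibited.

One candidate is that U0126 makes the cells too sick to respond, so that lost induction looks like ERK dependence. That would require a substantial loss of transcriptional capacity in the cells you harvest. HepG2 cells generally tolerate 10 μM for about 12 hours, even in low serum, and slowed proliferation is much likelier than widespread death. Modest cell loss would also be absorbed by normalisation, so I would not expect toxicity to change the answer.

Another is a shifted baseline. HepG2 cells retain appreciable ERK activity after serum reduction, so U0126 could alter basal mimitin or elongation factor 2 mRNA. However, you have an inhibitor-only culture, and any proportional shift cancels when you divide by it. To distort the comparison, the drug would have to change the reference transcript specifically in the presence of interleukin-1, and there is little reason to expect much of that for this abundant message.

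Finally, ERK supplies Fos-family partners for Jun, so blocking it can weaken some JNK-driven transcription. That would be real ERK dependence, though, which your supposition excludes. U0126 itself does not appreciably inhibit the JNK cascade at this dose.

I would therefore expect about the same fold induction with U0126 as with vehicle, even though phospho-ERK is strongly suppressed. Calculate it as U0126 plus interleukin-1 over U0126 alone, and compare that with vehicle plus interleukin-1 over vehicle alone. That result would show that ERK is dispensable, while assigning the induction to JNK would take a JNK inhibitor or knockdown.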